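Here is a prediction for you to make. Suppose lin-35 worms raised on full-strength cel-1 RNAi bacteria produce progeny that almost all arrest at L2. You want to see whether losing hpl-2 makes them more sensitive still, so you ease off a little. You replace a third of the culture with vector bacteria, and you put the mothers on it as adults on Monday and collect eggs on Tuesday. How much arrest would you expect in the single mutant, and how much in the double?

Many of you will guess sixty or seventy percent for lin-35. At 20°C, expect about five. The dilution probably plays a part, though feeding later and more briefly may do much of the work. To explore that, compare 100%, 67% and 25% culture with vector on a single schedule.

Now, five percent looks like a failed assay. But roughly half of the lin-35; hpl-2 progeny still arrest, clearly above either single mutant. So when you are asking only about enhancement, keep the 2:1 mixture and the 24-hour adult feeding together, and score your doubles.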